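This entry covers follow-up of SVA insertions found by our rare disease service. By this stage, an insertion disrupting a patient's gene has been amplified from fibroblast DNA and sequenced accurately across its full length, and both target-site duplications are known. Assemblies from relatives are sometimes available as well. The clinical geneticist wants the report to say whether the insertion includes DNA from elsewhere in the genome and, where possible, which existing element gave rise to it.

1. Verify the base quality and both junctions. Stop if either is doubtful, because the evidence may amount to a handful of bases.

2. Compare the insertion with its subfamily consensus and note all non-SVA bases before the downstream target-site duplication (TSD), except poly(A). Apply no 30 bp cutoff. Genuine 3′ transductions can be about 9 bp long, often just the source's TSD, so a cutoff can erase your best clue.

3. Disregard scattered single substitutions in the tail, as these are common. Keep repeats visible and require neither an internal tail nor another polyadenylation signal, because those filters remove real events.

4. If the segment is short, shortlist parents by subfamily and shared variants, and align the full insertion against them with their flanks. A genome-wide search cannot place so few bases. Accept a match that starts with the candidate's TSD immediately after its tail. Take care not to confuse this with the TSD in the patient's gene. If nothing matches, write "unresolved".

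5. Calculate N/4^k for a k-base match among N candidates, and repeat the search on unrelated SVA flanks. The formula estimates chance hits but flatters A-rich matches, and these calls have no established false-positive rate.

6. If the segment is long, map it, piece by piece if composite, and review every strong hit. Multiple hits are no reason to give up, since the source may have left other offspring in the reference. Eliminate hits followed by poly(A) or bracketed with an SVA by one TSD pair. The original locus has neither feature and is usually shared with chimpanzee.

7. Look upstream of that locus in references, family assemblies and our insertion records. An SVA whose TSD appears in the segment confirms the source. Report a clear origin even without one, because sources can be rare or lost.

8. Compare earlier cases carrying the same segment, whose origins should agree. Flag conclusions resting on short matches, and give service totals with and without them, so readers can weigh the evidence.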